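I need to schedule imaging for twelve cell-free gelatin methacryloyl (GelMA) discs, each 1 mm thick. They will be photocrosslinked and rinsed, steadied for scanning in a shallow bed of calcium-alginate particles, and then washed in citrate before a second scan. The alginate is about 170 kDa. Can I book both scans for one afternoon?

The timing depends on washing a long polymer away from a crosslinked gel. When such molecules are enclosed, removal can lag well behind dissolution. Embedded 170 kDa alginate can stay in GelMA for two days, probably restrained by the network, although labs report mixed results. For embedded particles, I'd stir the alginate at 80 °C for three days to reach about 16 kDa, and check clearance with a fluorescent label.

That problem needs GelMA between the alginate and the bath. My discs are cured before they meet the particles, so the network never forms around them. The particles are free gel, which citrate dissolves within about 20 minutes.

I'll use the alginate as supplied, allow half an hour in 55 mM citrate in phosphate-buffered saline, rinse, and book both scans for the same afternoon.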